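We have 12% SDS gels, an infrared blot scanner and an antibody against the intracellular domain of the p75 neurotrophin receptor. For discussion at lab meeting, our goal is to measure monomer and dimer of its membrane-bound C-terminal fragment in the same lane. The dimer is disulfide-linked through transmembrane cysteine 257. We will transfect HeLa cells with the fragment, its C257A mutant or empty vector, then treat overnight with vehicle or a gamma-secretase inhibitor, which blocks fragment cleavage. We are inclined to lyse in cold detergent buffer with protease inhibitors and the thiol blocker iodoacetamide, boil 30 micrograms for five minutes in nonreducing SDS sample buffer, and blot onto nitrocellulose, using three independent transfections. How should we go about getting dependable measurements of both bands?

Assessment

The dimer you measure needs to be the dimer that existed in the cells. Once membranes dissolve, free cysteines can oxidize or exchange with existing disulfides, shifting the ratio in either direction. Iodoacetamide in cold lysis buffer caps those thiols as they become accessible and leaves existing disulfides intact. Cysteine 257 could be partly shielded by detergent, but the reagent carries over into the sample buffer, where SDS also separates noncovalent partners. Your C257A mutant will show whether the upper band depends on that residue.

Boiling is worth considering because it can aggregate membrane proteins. Your fragment has only one membrane-spanning helix, but it will be heated with no reductant at all, so can I count on it running as two clean bands? If some monomer were trapped in larger material, the dimer's share would look too high in every replicate.

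Chemistry alone does not tell me whether that happens. It has been observed experimentally with this fragment that reductant-free samples can give a heavy smear and a weak monomer despite iodoacetamide. Aggregation is the suspected cause. A little β-mercaptoethanol tends to restore the monomer while the cysteine 257 dimer survives, although the best amount rests on limited evidence.

I would prepare every compared sample with 1% β-mercaptoethanol and the same heating time. Before the three transfections, try one lysate at 0%, 1% and 5% in well-separated lanes, going slightly above 1% if smearing persists or below it if the dimer fades. Once both bands are distinct and your mutant lacks the upper one, I would be fairly confident in relative comparisons of their ratio.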